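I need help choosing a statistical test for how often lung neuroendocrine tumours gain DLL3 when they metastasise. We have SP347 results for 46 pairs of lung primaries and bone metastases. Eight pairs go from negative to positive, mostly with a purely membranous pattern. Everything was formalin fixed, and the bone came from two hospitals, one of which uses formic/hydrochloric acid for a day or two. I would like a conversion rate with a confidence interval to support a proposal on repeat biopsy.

Your conversion count needs checking before any test. Lengthy strong-acid decalcification can put SP347 staining on the membranes of negative cells. Because only the metastases were decalcified, this would look exactly like gain of DLL3.

1. Obtain the reagent and hours for every bone specimen from both hospitals.
2. Have all 46 metastases reread for granular cytoplasmic and membranous signal separately.
3. Reclassify those with only membranous signal after long strong-acid exposure as indeterminate. Do not recode them as negative, because acid can also erase expression. For that reason, treat apparent losses cautiously too.
4. Seek tumour from the same metastasis that escaped decalcification or had a validated gentle process.
5. Divide confirmed gains by evaluable pairs with a negative primary, and give an exact binomial interval. Report unresolved pairs separately, with the rates obtained if all or none were gains.

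Show results by processing method as well. There is no established false-positive rate or correction factor to apply, as the evidence comes from cell lines. If the gains remain unresolved, they cannot yet support your proposal.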